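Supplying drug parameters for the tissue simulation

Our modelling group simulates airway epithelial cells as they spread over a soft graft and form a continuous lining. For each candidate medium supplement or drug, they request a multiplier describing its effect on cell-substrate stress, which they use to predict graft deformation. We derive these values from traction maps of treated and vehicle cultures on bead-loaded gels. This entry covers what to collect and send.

1. Measure vehicle and treatment at both about 80% coverage and full closure. Control traction can fall nearly threefold between these states while treated traction holds steady, so a multiplier from one matched coverage can point the wrong way at the other.
2. Reach the targets by adjusting seeding, so that culture age and exposure stay equal. Add intermediate coverages, because the evidence is too limited to assume a drop or its position.
3. Run all conditions together on two or three gels each, in at least three independent experiments, so that day effects cannot mimic coverage effects.
4. Calculate root mean square traction, T, under cells only, since bare gel dilutes it. Average by gel, then experiment, keeping nearly closed fields apart from closed ones.
5. Calculate E = ln(T_treated / T_vehicle) per state, and E_closed − E_open with its confidence interval. A single multiplier, exp(E), is justified only if that interval is narrow and near zero.
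6. Send both absolute traction curves, with cell densities. Ratios alone hide which group changed, and could lead the modellers to encode a missing drop as extra contractility.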